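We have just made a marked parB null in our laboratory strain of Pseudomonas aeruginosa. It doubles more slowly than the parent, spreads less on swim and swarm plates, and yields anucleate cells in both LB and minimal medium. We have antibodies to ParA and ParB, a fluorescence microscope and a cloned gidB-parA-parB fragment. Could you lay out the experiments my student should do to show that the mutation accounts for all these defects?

Build the project around returning the chromosome to its wild-type arrangement. Simply adding your fragment may fail: a single-crossover integrant can have apparently normal ParA and ParB and remain defective in both segregation and motility. The proteins stabilize each other, and either shortage or excess is disruptive. Blots may miss the relevant imbalance, although the actual cause is unknown.

1. Put the fragment in a suicide vector carrying sacB, with homology on both sides of the mutation. Extend it downstream if needed.

2. Select the first crossover. Save this intermediate, and continue even if it looks as sick as the mutant.

3. Select the second crossover on sucrose. Confirm by PCR and sequencing that the vector, duplication and marked allele have all gone. This revertant is your decisive strain.

4. Grow parent, mutant, integrant and revertant in the same medium to the same phase. Expect a few percent anucleate cells in the mutant, with stationary phase or minimal medium each roughly doubling the frequency.

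5. Stain the DNA and count about 1,000 cells to detect the defect, or at least 5,000 to support full rescue. Zero among N gives a 95% upper bound of about 3/N.

6. Measure growth, swimming and swarming separately. Better growth alone is insufficient.

7. Blot for both proteins and examine ParB by immunofluorescence. Most growing wild-type cells have two to four symmetrically placed foci.

If the revertant recovers, the defects map to the replaced region. Look for secondary mutations mainly if a verified revertant does not. Reversion cannot exclude effects on neighboring genes or on ParA, which is lost in a parB null. To address ParA, include a partial deletion retaining ParB's first 90 residues, which should preserve ParA while leaving the defects.

Integrant failure is an unquantified observation from one allele and background. Your four-strain comparison will show whether yours improves partly.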